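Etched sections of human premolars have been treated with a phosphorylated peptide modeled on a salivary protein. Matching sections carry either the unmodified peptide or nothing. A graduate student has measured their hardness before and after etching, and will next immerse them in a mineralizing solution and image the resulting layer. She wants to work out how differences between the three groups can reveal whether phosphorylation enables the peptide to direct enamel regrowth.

The customary approach is to hasten growth with concentrated calcium phosphate buffer, but that also encourages deposition that owes nothing to the peptide.

As a simple model, let surface-directed mineral accumulate at rate G and spontaneously precipitated mineral at rate P. After time t, the total is (G + P)t, and the ordered fraction is G/(G + P). The coating acts mainly on G. Spontaneous nucleation rises steeply with supersaturation, so P can dominate in a concentrated bath. The ordered fraction then approaches zero in all groups, and trace fluoride need not rescue it. Time cancels from that fraction, so waiting alone cannot help. We must first reduce P, then allow Gt to become measurable. The procedure follows from this.

1. To reduce P, begin with artificial saliva, documenting its composition and retaining concentrated buffer for comparison.

2. To detect bulk precipitation, keep enamel-free media at 37 °C for one day. Sediment or increasing extinction at 405 nm is a warning, even if extinction later falls as crystals form. Decrease calcium, phosphate or pH and repeat, without assuming that halving is enough.

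3. To estimate background deposition, pilot the bare and unmodified-peptide sections, and select a medium that adds little to either.

4. To build up Gt, exchange the medium daily for about six days, also sampling near day three. Conversion within minutes in solution does not predict this timescale.

5. Since both routes yield hydroxyapatite diffraction peaks, distinguish them in cross-section by alignment and continuity with the enamel.

6. To express repair as the fraction of lost hardness regained, use nanoindentation and compute (treated − etched)/(sound − etched).

Universal disorder therefore calls for another medium, whereas thin order on coated sections alone calls for more time. The mechanism remains an inference, and inhibitors in saliva may contribute, so rely on the pilot to verify your conditions.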